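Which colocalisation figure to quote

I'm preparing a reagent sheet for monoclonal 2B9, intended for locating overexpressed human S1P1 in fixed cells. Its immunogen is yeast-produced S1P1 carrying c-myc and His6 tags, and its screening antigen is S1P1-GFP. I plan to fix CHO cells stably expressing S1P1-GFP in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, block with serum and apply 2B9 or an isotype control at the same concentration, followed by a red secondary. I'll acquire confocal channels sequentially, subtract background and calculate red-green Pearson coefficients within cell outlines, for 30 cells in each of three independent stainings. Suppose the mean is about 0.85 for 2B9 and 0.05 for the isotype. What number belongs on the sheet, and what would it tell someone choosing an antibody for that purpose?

Pearson colocalisation was developed for two independently detected signals that vary across an image, and it assumes that neither optics nor cell shape creates their agreement. Your material fits reasonably well. Sequential acquisition limits bleed-through, and cell outlines exclude empty background. A shared dark nucleus can raise the coefficient, but if geometry and general stickiness explained 0.85, the isotype should also correlate appreciably.

An antibody against GFP would correlate well too, so the antigen's history matters. Your immunogen carried myc and His6 but no GFP, while the screening antigen carried GFP. Their common component is S1P1, which makes binding to a tag, or dependence on GFP, very unlikely.

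Quote the mean Pearson coefficient of 0.85, with the isotype's 0.05 beside it rather than subtracted. Give the standard deviation across the three staining means, noting 30 cells each, the CHO S1P1-GFP line, antibody concentration and fixation conditions. This tells a reader that 2B9 closely follows the distribution of overexpressed human S1P1 in fixed, permeabilised cells and suits that purpose. It doesn't mean that 85% of the receptor is detected, or establish performance at endogenous levels.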